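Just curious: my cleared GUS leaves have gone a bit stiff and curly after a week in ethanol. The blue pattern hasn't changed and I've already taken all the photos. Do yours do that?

That's normal for leaves kept in ethanol. It draws water out of the tissue, so they shrink a little, stiffen and curl, especially at 95 to 100%. The blue product is insoluble and holds up well, so with the pattern unchanged and your photos taken, there's nothing to fix.

If you're keeping them, 70% ethanol in a tightly capped tube in the dark is fine. Should you ever want another picture, soak them for about 15 minutes each in 50% ethanol, 25% ethanol and water, then mount in 50% glycerol. Let them soften before you flatten them, because they crack easily while stiff.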